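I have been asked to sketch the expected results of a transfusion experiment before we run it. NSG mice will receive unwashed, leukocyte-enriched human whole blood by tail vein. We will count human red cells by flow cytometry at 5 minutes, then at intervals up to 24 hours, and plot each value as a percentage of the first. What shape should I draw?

Ordinarily I would start at 100% and draw a decline, but that assumes the whole dose is circulating at 5 minutes. Many human cells are already sequestered by then, so with this product my baseline lies in the trough. I will draw a rise above 100% over 2–4 hours, apparently from returning cells, then a fall to very little at 24 hours. There should be no opening dip, since that happens before the first bleed. The evidence is thin, so I will leave the height open and pilot dense sampling from 1 minute.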